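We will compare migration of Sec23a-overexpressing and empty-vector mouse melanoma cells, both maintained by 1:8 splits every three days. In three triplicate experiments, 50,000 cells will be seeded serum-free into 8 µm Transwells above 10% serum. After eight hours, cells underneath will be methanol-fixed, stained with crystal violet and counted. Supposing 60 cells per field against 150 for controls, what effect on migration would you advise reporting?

The count underneath a Transwell reflects how many cells were seeded, attached, crossed, divided and stayed in place through staining. Both lines start with 50,000 cells, and each cell can remain unattached, die, stay on top or enter a pore. Death or failed attachment would have to remove about 60% of the overexpressing cells selectively to explain the result. That is unlikely over eight serum-free hours in lines that replate and expand equally well. Subtler changes in adhesion or secretion, plausible for a COPII protein, would be part of how Sec23a affects migration.

Cells can also multiply on either side of the membrane, so a growth difference could resemble a migration difference. However, a 1:8 split every three days implies three doublings in 72 hours, or roughly one per day, for both lines. Eight hours allows about a 1.26-fold increase. Even if the overexpressing cells stopped dividing entirely while controls continued at full speed, the count would fall only from 150 to about 119. Producing the 2.5-fold gap would require about 1.3 extra doublings within the assay, so growth cannot account for it.

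After crossing, cells could drop into the lower well or wash off before counting. Adherent melanoma cells facing 10% serum generally remain on the underside over this period, and methanol fixes them there, so selective loss of more than half is improbable. Cells left on top are excluded by the usual swabbing, leaving the stained underside as a fair measure of crossing.

The appropriate report is that Sec23a overexpression reduced serum-directed Transwell migration by about 60%, to 40% of the empty-vector level (60 versus 150 cells per field at eight hours).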